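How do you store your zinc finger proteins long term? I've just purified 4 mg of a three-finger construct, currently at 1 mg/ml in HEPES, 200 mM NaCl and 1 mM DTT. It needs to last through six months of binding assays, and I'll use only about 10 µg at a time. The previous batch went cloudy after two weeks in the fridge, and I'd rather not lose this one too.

I'd snap freeze it in small aliquots and keep it at −80 °C, ideally today. Keep your HEPES and salt, around pH 7.5, and add 10% glycerol, 10 to 50 µM zinc chloride and 0.5 to 1 mM neutralised TCEP. Avoid EDTA, which strips the zinc. DTT oxidises within days in the fridge, so cysteine oxidation and zinc loss are a likely reason your last batch clouded.

Try the additions on 50 µl first, adding zinc from a dilute stock, because excess can precipitate the protein. Then adjust the rest, spin cold at top speed for 10 minutes and measure the concentration. Leave it near 1 mg/ml.

You needn't fill 400 tubes. Make 60 to 100 single-use aliquots of about 12 µl in PCR strips, and freeze the remainder in 200 µl portions to subdivide once later. Use liquid nitrogen, and split them between two freezers if you can.

Thaw quickly in your fingers, put on ice and spin before use. Make working dilutions fresh in buffer with 0.1 mg/ml BSA to limit losses to plastic. Compare binding of one thawed aliquot with unfrozen protein this week, which also gives you a baseline for month six. If thawing costs activity, 50% glycerol at −20 °C is a good alternative for working stocks.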